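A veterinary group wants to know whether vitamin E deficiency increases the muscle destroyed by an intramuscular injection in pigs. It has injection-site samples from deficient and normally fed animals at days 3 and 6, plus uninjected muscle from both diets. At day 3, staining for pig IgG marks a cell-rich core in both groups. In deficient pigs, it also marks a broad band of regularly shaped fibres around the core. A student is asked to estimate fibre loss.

**1. How does IgG come to be inside these fibres, and what follows for the estimate?**

It diffuses in from the surrounding fluid when the sarcolemma becomes permeable. Dying fibres admit it, but so may fibres that later reseal. Because only deficient pigs have the outer band, equating staining with death could create a large false diet effect. Finding dystrophin or nNOS inside the fibres would not help, as both can be displaced in fibres that apparently recover.

**2. How should the student score day 3?**

She should stain for IgG, nuclei and laminin, prepare adjacent H&E and embryonic myosin sections, and image each section completely. Each diet's uninjected muscle supplies its own IgG cut-off and reference fibre size.

Unaware of diet, she then makes the crucial distinction. A stained fibre is leaky if its size and shape are normal, its nuclei are peripheral and no infiltrate surrounds it. It is necrotic if inflammatory cells surround or enter it, and it will then often be small or irregular. Normal, unstained fibres are undamaged. Regenerating and uncertain fibres are recorded separately.

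For each pig, percentage necrotic is 100 × necrotic fibres / all fibres, and percentage leaky uses the same denominator. She should also give the core's area and necrotic fibres per unit of that area. A higher density could mean extra death or delayed removal.

**3. What would show that the band survived?**

At day 6, the equivalent band should contain full-sized, IgG-negative fibres with peripheral nuclei and dystrophin at the membrane. Small fibres with central nuclei and embryonic myosin would instead reveal death and regeneration. Loss of IgG alone fits both outcomes.

Even then, survival is inferred from different animals. The precedent is a single mouse line with impaired autophagy, so neither the outcome nor its timing can be assumed in pigs. If morphology and follow-up are inconclusive, she should report increased permeability and leave death open.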